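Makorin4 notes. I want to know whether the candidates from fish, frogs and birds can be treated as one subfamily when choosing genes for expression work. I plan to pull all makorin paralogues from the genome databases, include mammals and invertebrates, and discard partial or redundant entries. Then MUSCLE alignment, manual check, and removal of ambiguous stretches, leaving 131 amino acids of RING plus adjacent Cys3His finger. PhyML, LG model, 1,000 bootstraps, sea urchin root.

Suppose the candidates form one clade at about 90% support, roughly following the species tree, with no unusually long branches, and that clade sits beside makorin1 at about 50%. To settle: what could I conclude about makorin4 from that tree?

The tree makes two claims with very different support: that the candidates belong together, and that their closest relative is makorin1.

With only 131 positions, could a different tree-building method give different groups? Methods tend to disagree when a branch rests on very few substitutions, or when fast-evolving or compositionally odd sequences attract one another. Bootstrapping already reflects the shortage of sites, and about 90% means that the candidate clade survives most resamplings. It would not expose a systematic bias, but there are no unusually long branches to suggest one. The candidates also roughly follow the species tree, as expected for a gene inherited from a common ancestor, and an artificial grouping would have little reason to collect fish, frog and bird sequences apart from their own species' other paralogues. A change of method is therefore unlikely to break up this clade.

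The link to makorin1 could easily move, but its 50% support already says so. That branch is unresolved, and choosing genes for expression work does not depend on it.

The tree would support makorin4 as a distinct subfamily, already present in the common ancestor of bony fish and tetrapods, while leaving its closest relative among the other makorins undecided. I can treat the fish, frog and bird candidates as one subfamily of probable orthologues and select them together for the expression work.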